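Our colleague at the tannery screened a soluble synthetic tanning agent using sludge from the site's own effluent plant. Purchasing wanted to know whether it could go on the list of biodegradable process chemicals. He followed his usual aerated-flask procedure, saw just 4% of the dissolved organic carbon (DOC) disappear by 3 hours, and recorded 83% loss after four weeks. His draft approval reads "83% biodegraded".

Hold the approval until oxygen uptake and DOC have been measured together in sealed bottles. His early sample excludes only rapid sorption of the starting material. Products formed afterwards could cling to sludge or glass and produce the same decline. Meanwhile, the draft should say that 83% was removed and that biodegradation, which was not separated from sorption, may be considerably less.

He should use washed sludge, aerated overnight, at 100–500 mg/L solids and 2.5–4 mg solids per mg test carbon. Replicate bottles need pressure sensors, sodium hydroxide traps and enough oxygen for both substance and sludge. Alongside blanks, reference controls and toxicity controls, they should run for 28 days in darkness at a constant 22–25 °C.

Percentage biodegradation is 100 × (test oxygen uptake − blank uptake)/oxygen demand of the dose, using measured chemical oxygen demand if the formula is uncertain. A result below 60% and far beneath DOC removal would not support listing. This adaptation is unstandardized, and how often DOC misleads is poorly known, so his own paired readings must decide.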